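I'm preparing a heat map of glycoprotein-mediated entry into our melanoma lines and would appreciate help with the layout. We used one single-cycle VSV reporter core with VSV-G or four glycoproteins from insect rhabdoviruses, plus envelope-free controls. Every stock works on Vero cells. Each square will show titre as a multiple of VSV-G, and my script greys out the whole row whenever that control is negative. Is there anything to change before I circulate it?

Look inside the grey rows first. Some may contain efficient entry by an insect virus glycoprotein, because resistance to VSV-G can be confined to its own way into the cell. Reinstate each row where any envelope consistently exceeds the envelope-free wells, as this demonstrates that those cells support your reporter core. Reserve grey, labelled "unresolved", for rows without any signal.

Then colour squares by log10(titre on that line/titre of the same stock on Vero), using background-corrected, unsaturated measurements. Your present ratio overstates entry wherever VSV-G struggles. Give VSV-G an ordinary column, and mark undetected values as upper bounds.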